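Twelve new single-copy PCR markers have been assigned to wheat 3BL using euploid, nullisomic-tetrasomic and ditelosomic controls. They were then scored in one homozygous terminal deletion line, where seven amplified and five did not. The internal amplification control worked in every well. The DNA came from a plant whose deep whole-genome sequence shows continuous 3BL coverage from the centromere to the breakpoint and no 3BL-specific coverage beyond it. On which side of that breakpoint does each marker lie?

A hasty call would mislabel a distal marker as proximal if the line carried an unseen, reattached fragment. That risk arises when its structure rests on banding alone. Here, sequencing of the same plant shows one uninterrupted block and nothing farther out.

Let the breakpoint be b and a marker's position be x. Amplification requires retained template, and the retained region is exactly x < b. Presence therefore means proximal, and absence in a working reaction means distal. Assign the seven positives proximally and the five negatives distally. This one line suffices.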